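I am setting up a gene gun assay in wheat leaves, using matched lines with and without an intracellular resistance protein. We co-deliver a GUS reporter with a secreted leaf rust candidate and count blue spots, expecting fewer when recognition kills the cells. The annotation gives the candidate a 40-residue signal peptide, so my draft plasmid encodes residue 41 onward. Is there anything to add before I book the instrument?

A spot count reports on the particular fragment you deliver, and fragments of one effector that differ by a few residues can give a strong response or none. Predictions beyond roughly 30 residues deserve suspicion, so your plasmid may omit part of the mature protein. Leaving the signal peptide on rescues some effectors but masks others. You therefore need several plasmids.

Get the full spliced coding sequence and consult a second cleavage predictor. In a single backbone, build the unshortened gene and deletions of 20, 25, 30, 35 and 40 residues, adding the second program's site if it differs. For a deletion of k residues, amplify from base 3k + 1 through the native stop and supply a start codon. If shots are limited, begin with the unshortened gene and the 25-residue deletion.

Bombard both lines with each plasmid, including empty vector and a known recognised pair. A consistent loss of spots confined to the resistant line supports recognition, whichever plasmid causes it. The lengths have only slight evidence behind them, so let your comparison decide.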